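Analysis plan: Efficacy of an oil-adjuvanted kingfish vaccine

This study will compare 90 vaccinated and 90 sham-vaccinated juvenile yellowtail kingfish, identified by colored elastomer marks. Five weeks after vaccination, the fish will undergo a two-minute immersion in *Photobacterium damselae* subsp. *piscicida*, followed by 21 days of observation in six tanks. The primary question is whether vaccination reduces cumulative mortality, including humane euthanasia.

Raising the bath concentration until enough controls die would be the conventional first step. However, intact skin appears to restrict entry, keeping mortality low and irregular up to 10⁷ CFU/mL. With ethical approval, all fish will therefore receive a 1–2 mm tail incision under anesthesia before immersion, to make mortality dose-dependent. As supporting evidence is limited, a pilot with incised and intact fish will check this and identify a dose giving 60–80% mortality. Groups will share every tank equally, since transmission to uninjured fish is uncommon. Efficacy will be calculated as 100 × (1 − vaccinated mortality/control mortality).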